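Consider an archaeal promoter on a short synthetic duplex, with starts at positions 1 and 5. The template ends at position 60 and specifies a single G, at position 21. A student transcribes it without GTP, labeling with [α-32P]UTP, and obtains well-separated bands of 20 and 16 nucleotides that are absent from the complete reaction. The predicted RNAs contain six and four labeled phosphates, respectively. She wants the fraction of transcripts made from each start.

Before equating bands with starts, ask where a polymerase would end up if it escaped the intended stop. Such escape can occur through misincorporation or traces of the omitted nucleotide. It confuses the assignment when a later stop adds just enough length to make downstream RNA the size of upstream RNA. In that event, the longer band sets only a ceiling on upstream initiation until its 5′ end is known.

Here the confusion would require another G at position 25, and this template has only the one at 21. An escaping polymerase continues to the end of the duplex, making RNA of 60 or 56 nucleotides, far above the bands of interest. The student can therefore assign the 20-mer to position 1 and the 16-mer to position 5 by size.

The ordinary calculation follows. She subtracts background, divides the 20-mer signal by six to obtain U, and divides the 16-mer signal by four to obtain D. Provided little RNA runs off and turnover is similar at both starts, the upstream fraction is U/(U + D), and the remainder is downstream.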